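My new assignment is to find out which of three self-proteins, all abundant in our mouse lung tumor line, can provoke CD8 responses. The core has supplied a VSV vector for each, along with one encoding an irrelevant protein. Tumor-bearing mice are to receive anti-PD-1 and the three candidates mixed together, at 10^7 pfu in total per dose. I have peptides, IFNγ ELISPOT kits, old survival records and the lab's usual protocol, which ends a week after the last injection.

The end date is what I most need to change. A week is sensible for measuring immunity to VSV, yet a response against an encoded self-protein can strengthen through the period when antiviral cells contract. My mixture supplies only about 3 × 10^6 pfu of each vector. At that dose, a useful antigen might show nothing even on day 10.

First, I'll set the harvest that decides each candidate's fate at roughly day 30 after the last injection. Separate mice taken on day 10 will serve only to describe the time course.

Next, I'll check the survival records and begin treatment soon enough that controls can reach that date within humane endpoints. Mice get their harvest dates at the outset. I'll report losses too, because the death of weak responders could mimic a rise.

For each date I want two comparison groups. One gets anti-PD-1 with 10^7 pfu of irrelevant vector, and the other gets anti-PD-1 alone. I need both because the antibody can expand tumor-reactive cells, while a vector without tumor antigen can blunt that effect.

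At harvest, I'll purify CD8 cells and plate them with medium, lung tumor cells, unrelated tumor cells, each candidate's peptides and a vector peptide. Cell numbers per well stay the same on day 30, with an extra dilution to keep strong responses readable.

I'll score (stimulated spots − unstimulated spots) × 10^6 / CD8 cells plated, comparing candidates at equal vector doses. Those above the vector control from the same harvest stay in, provided the peptide and unrelated tumor wells support specificity. A marginal count that is climbing earns a later look. A negative is rerun by itself at 10^7 pfu and again read late.

I can't assume that day 30 is the peak, since these kinetics are poorly mapped and my model may differ. Whether any hit actually slows the tumors will take another experiment.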